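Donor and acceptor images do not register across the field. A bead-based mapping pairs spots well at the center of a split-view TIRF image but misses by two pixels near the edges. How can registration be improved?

Fit a second- or third-order polynomial mapping. Errors that grow toward the edges usually mean optical distortion that a shift or affine transform cannot capture, or too few calibration beads there.

Pool sparse fields of 100 nm multicolor beads to get several hundred pairs, including the corners. Localize them with Gaussian fits, rejecting clumps and saturated spots. Match the center first, then refit while expanding outward, so that your pairing tolerance doesn't discard the edge beads.

Plot residuals for beads excluded from the fit, aiming for under 0.3 pixel everywhere. If a pattern remains, try a local weighted mean transform. If edge spots look blurred, realign the splitter or crop those regions.

Recalibrate each session, and transform coordinates rather than images to preserve intensities.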